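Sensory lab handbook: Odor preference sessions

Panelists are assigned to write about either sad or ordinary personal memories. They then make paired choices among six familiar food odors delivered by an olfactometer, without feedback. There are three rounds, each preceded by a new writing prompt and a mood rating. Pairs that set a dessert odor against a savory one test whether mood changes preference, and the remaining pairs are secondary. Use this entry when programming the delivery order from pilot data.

1. Deliver the dessert-versus-savory pairs in round one, with only essential fillers and any overflow starting round two. Further writing may renew the feeling without renewing its influence on choices, so equal thirds could forfeit a third to a half of the effect.

2. Cost each order with R = Σ w_b × λ^(b−1), where w_b is round b's share of critical pairs and λ is retention per round. Try 0.45 and 0.7. Panel size scales roughly as 1/R².

3. Balance noise against dilution by maximizing R/√(τ² + p(1−p)/n), with n critical trials, mean choice proportion p, and true within-group variance τ².

4. Preregister the round-one contrast. If pairs span rounds, counterbalance them and fit a mixed-effects logistic model of group, round and their interaction. Code round one as zero to estimate the initial effect.

5. Plot pilot choice differences across and within rounds, because ratings cannot demonstrate persistence and these planning figures are uncertain, particularly for writing and odors. Spread the pairs if the effect holds steady or you are studying its time course.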